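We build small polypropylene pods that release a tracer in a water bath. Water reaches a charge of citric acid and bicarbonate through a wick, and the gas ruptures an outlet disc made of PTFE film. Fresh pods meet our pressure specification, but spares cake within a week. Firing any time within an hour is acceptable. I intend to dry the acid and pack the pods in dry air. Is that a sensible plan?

Yes, go ahead. Drying costs burst pressure when the outlet is wetted gelatin, which appears to weaken while a slower charge builds pressure. Your disc is PTFE and keeps its strength in water, so it should open at about the same pressure even if gas arrives later. Dry the acid to constant mass, adjust the weighed amount for the water lost, then fill and heat-seal in foil under dry air. Run your normal check on fresh and stored pods to confirm that they meet the pressure specification within the hour.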